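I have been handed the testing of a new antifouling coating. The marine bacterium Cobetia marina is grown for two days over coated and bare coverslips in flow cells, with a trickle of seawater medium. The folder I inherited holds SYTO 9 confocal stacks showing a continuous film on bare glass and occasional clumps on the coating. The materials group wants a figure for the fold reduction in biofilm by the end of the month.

My answer will hinge on those few clumps, since they are the denominator. Are they stuck to anything? A trickle may leave sediment even on a perfect coating, and SYTO 9 will light it up, living or dead. I could badly undersell this material, and averaging more stacks would not help.

So I need a fresh run ending in a flush. I will use extra bare-glass channels to turn up the flow stepwise, looking for the rate and time at which drifters are gone, biomass has steadied and the film is untorn. Both surfaces then get precisely that treatment, with full medium at growth temperature. I will write down minutes and ml/h, since the dial setting depends on the tubing.

I cannot predict the loss, so I will photograph the same spots in transmitted light on either side of the flush. Then I will slow the pump again, stain with SYTO 9 and propidium iodide, and compare attached, membrane-intact biomass.

The coating might also work by weakening a real film, so the earlier photographs belong in my report.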